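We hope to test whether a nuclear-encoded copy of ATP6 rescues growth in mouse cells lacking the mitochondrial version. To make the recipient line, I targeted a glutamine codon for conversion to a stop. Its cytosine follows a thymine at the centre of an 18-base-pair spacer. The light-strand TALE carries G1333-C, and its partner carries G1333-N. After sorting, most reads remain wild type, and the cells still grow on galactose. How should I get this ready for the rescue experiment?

Most people would transfect more plasmid. That risks extra mutations in other mitochondrial genes, which nuclear ATP6 cannot complement, so a working rescue construct could appear to fail.

Fix the orientation first. Glutamine stops edit the coding strand, which for Atp6 is the light strand. Your C-terminal half sits on the TALE recognizing that same strand, usually the weaker arrangement. Move G1333-C to the heavy-strand TALE and G1333-N to the light-strand TALE. Sequence sorted cells from both versions after a week, since few light-strand sites support this default.

With the better version, calculate the mean cytosine-to-thymine frequency across non-target mitochondrial positions and divide by that of untreated cells. Aim for about one. If it is much higher, make less editor: add a hammerhead ribozyme after the stop codon and before the polyadenylation signal, connect the monomers through T2A, or combine the two.

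Verify that target editing remains useful, then repeat rounds until wild-type copies are nearly gone. Establish the galactose defect before comparing your rescue construct with an empty vector.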